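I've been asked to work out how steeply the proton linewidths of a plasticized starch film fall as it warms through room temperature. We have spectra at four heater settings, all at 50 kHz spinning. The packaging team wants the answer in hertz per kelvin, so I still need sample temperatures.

Ordinarily I'd use KBr T1 alone, but it can inflate the span by half while mirroring the settings, and stray about 10 K from KBr's shift thermometer. Reports vary, so I'll test ours.

I'll measure both, then sealed neat methanol, duplicating the film's settings, spinning and flows. Methanol's peak separation Δ in ppm gives T = 409.0 − 36.54Δ − 21.85Δ² over about 180–330 K. I'll take that scale if another confirms its span within 1–2 K. Without confirmation, I'll give slopes on each.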